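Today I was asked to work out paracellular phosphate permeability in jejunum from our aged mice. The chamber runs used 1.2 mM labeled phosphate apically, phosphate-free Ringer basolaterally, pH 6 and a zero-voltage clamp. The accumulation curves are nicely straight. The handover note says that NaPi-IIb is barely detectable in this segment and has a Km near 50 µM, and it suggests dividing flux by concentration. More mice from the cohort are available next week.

I can't call that quotient paracellular yet. At 1.2 mM the carrier is nearly saturated, which means it is delivering almost all it can. Low expression doesn't tell me whether that amount is small beside diffusion. Nor do the clamp and the straight lines, since active transport is compatible with both.

What I need most is the same gradient running backward.

1. I will mount adjacent pieces from each mouse. One gets 1.2 mM labeled phosphate apically, giving Jab, and its neighbor gets it basolaterally, giving Jba. Both receivers will be phosphate-free, with pH and clamp unchanged. I must move the unlabeled phosphate along with the tracer.

2. I will put a confidence interval on Jab/Jba. A narrow interval around one supports the handover calculation. If absorption is greater, I will use P ≈ Jba/C and estimate active flux as Jab − Jba. Should the active route dominate, the original calculation would be more than twice too high.

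3. If we want a mostly passive assay, I will take that difference as roughly Vmax and use at least 9·Vmax/P, keeping the active share to about a tenth or less. Around 70 mM is a reasonable starting point, but I must confirm symmetry there. That exceeds normal luminal levels and can create osmotic and electrical gradients, so it won't give the passive share in vivo.

4. I will cross-check with dilution potentials, applying low-NaCl and then high-phosphate solution to each side in turn. After correcting for liquid junction potentials, I can get permeability ratios from the Goldman–Hodgkin–Katz equation and absolute values from resistance. Ileum should outpace jejunum at 0.1 mM, which gives me a control for active transport.

Evidence on the size of the active share is thin, so I need our own measurements. Secretion or damaged edges could inflate Jba, and blaming NaPi-IIb would take an inhibitor or knockout. For now, I am labeling the column "apparent total permeability."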